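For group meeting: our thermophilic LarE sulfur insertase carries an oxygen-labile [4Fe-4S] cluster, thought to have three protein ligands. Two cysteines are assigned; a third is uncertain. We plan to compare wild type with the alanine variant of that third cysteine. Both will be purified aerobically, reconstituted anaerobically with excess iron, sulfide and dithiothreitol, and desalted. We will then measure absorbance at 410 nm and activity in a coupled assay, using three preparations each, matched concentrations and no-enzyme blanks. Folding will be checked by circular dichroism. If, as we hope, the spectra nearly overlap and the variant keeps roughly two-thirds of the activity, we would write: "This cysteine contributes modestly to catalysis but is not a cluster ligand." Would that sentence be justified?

Let's start with what absorbs at 410 nm. That broad band is sulfur-to-iron charge transfer, so it tells us that iron-sulfur material is present, but very little about who supplies each ligand. Adventitious iron sulfide absorbs there too and can survive desalting. Still, if activity requires the cluster, keeping two-thirds would argue that a good amount of real cluster forms. Your blanks cover enzyme-independent signal, and circular dichroism covers gross misfolding.

So suppose the variant really holds a working cluster. Could it do that after losing a true ligand? Alanine leaves a small cavity where the thiolate was, and two cysteines remain as anchors. You then supply excess iron, sulfide and dithiothreitol, and either sulfide or a dithiothreitol thiolate could fill the vacancy. That replaces sulfur with sulfur, so I'd expect almost the same spectrum. Desalting removes free small molecules but needn't remove coordinated ones, and a stable thermophilic fold could well hold the arrangement together without any change in circular dichroism.

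Would activity give it away? Not necessarily, because the iron that normally lacks a protein ligand could still be available for sulfur transfer. A patched cluster might run at two-thirds the rate. Equally, somewhat fewer molecules might keep their cluster through the assay, each working normally, so the drop needn't reflect a catalytic contribution at all. Three preparations would just reproduce the ambiguity.

That means your hoped-for result fits both a nonligand and a ligand whose loss is rescued by reconstitution. To separate them, we'd want to remove the opportunity for rescue. Leaving out dithiothreitol helps, but sulfide is still there. I'd instead purify both proteins anaerobically, without reconstitution or added thiols, and compare iron and labile sulfide per protein alongside activity. A loaded wild type beside a cluster-poor variant would favor a ligand role. Equal retention would strengthen your reading, although a firm assignment would need a structure with the cluster bound.

So no, the sentence wouldn't be justified. If the planned results come out as hoped, I'd write: "After chemical reconstitution, this cysteine is not essential for iron-sulfur incorporation or activity; whether it ligates the cluster in the wild-type enzyme remains unresolved."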